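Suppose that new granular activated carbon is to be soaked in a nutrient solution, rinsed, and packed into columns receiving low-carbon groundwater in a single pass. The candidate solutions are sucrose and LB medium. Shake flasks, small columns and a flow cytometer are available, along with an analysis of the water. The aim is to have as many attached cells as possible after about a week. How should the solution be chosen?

Most people would first compare growth in flasks. A flask count, however, reflects whichever necessity runs out first. Sucrose contains no nitrogen or phosphorus, whereas LB brings both, so LB wins in mineral-limited batches. A column continually receives fresh water, so the flask ranking need not carry over. In once-through groundwater columns, sucrose gives roughly five times LB's biofilm at a passing peak near day eight. Mineral delivery is only a possible explanation, so a nutrient budget cannot settle the choice either. Run replicate columns at the intended flow, count attached cells on days four and eight, and choose from those counts.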